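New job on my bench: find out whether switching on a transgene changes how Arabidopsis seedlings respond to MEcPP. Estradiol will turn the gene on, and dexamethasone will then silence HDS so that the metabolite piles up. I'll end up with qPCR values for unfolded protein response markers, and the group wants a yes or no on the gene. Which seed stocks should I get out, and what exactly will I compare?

One stock won't do. Estradiol damps these markers even without an inducible transgene, so an induced versus uninduced comparison would hand my gene credit for the chemical's work. I need to see how far the stressed parent drops as well.

My answer will be the transgenic line's log2 change with estradiol minus the parent's, tested as the interaction in a two-way ANOVA. Matching drops would give me no evidence for the gene.

I'll sow both stocks together, split each between estradiol and matched DMSO, and give all four groups dexamethasone.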